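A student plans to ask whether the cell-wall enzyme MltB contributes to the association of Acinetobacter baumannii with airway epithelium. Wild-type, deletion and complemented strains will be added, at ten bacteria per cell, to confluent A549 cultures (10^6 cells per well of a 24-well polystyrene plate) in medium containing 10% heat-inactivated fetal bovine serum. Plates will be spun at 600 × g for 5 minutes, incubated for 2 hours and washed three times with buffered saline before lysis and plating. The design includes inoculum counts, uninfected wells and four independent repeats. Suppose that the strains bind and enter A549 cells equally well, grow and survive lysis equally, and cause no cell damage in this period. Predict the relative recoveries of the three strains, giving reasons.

An association assay counts viable bacteria that remain after washing, including both those bound to the cell surface and those internalised. Centrifugation delivers the roughly 10^7 bacteria in each well onto the monolayer, and recovery then depends on binding, entry, growth and survival of lysis. All four are equal here.

A. baumannii can also attach to polystyrene, so could a difference in plastic binding separate the strains? That would require plastic-bound bacteria to make up a substantial share of the count. However, the confluent, undamaged monolayer covers the floor of the well, and the spin directs bacteria there and away from the walls. Any exposed plastic is coated with serum proteins, which generally reduce attachment, and is washed three times. Its contribution should be too small to shift the comparison.

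The wild-type, deletion and complemented strains should therefore give essentially equal recoveries, about 1:1:1 after normalisation to their inocula, with only experimental scatter across the four repeats. Uninfected wells should yield no colonies. This would indicate that MltB is not needed for association with A549 cells under these conditions.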